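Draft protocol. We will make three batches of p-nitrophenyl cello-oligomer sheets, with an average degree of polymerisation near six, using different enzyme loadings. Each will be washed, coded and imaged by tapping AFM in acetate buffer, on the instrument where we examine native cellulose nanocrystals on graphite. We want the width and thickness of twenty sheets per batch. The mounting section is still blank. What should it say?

Comments. These particles have to stick to something before you can measure them, so every dimension belongs to a particle in contact with a surface. Assemblies of small molecules can look different on different surfaces, probably because a surface rearranges them or retains only certain kinds.

If you borrow the nanocrystal support, expect soft, circular features, about 200 nm across, that the tip follows poorly. Their height of about 3.5 nm would look reasonable, and you might tabulate their diameters as sheet widths.

Specify hydrophilic mica, where this material appears as rigid sheets about 4 nm thick. The following preparation works, whereas dilute, never-dried adsorption is untested.

1. Spread 60 µL of a 4 mg/mL aqueous suspension on about 1 cm² of freshly cleaved, untreated mica.
2. Air-dry for 16 hours at room temperature.
3. Rinse with deionised water and remove droplets with gentle carbon dioxide.
4. Paint a nail-polish border, let it set, and add 220 µL of 50 mM sodium acetate, pH 5.0.
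5. Tap at low force with a soft, sharp probe, measuring only isolated sheets.
6. Report all three batches as mica-bound, dried and rehydrated.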